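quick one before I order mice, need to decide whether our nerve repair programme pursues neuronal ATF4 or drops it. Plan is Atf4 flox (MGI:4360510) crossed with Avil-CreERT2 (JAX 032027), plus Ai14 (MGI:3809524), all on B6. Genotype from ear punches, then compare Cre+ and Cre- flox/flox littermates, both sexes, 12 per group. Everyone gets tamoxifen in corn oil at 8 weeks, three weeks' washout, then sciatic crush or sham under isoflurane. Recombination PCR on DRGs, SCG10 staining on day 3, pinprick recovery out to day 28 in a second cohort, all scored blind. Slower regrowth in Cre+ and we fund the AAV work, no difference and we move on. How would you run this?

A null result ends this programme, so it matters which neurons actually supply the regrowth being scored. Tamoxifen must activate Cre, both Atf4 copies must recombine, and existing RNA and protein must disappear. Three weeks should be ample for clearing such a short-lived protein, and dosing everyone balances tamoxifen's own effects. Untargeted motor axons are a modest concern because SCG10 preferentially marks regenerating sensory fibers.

Which assumption is still untested? Deletion gets at least a PCR check, but nothing checks the starting level of ATF4, because every animal is flox/flox and none is wild type. Insertions usually leave a gene working, and the design gives no hint of an exception. It took experimental testing to show that MGI:4360510 can act as a null without Cre, because its cassette damages the first splice donor. Homozygotes then fail to induce ATF4 in injured ganglia and tend to be small, with small eyes and poor survival. That rests on thin evidence, but the consequence would be severe. Cre would have nothing functional to remove, the PCR would look correct, and identical regrowth would end the programme for no good reason.

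Do not order this allele for the cross. Use a different conditional Atf4 allele, and before breeding cohorts confirm that its Cre-negative homozygotes induce ATF4 protein after crush as strongly as wild-type littermates do. The rest of the design can stay.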